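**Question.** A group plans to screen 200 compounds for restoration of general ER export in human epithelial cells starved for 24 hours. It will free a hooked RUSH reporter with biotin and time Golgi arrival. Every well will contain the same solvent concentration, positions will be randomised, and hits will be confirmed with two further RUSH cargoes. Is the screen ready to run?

**Model answer.** Solvent effects should not create hits, because all wells receive the same amount.

The weakness is that confirmation reuses the screen's operating principle. Whatever fools the first test through that principle will fool the next, so false answers survive. In mapping where proteins bind DNA, a second study based on crosslinking and antibodies tends to overlook the same sites as the first, possibly because both meet the same obstruction.

Here every cargo needs biotin uptake and unhooking. If starvation slows these, a compound that speeds them would pass all three tests without improving export. The group could spend months studying the rescue of its own assay.

The screen is therefore not ready, because RUSH cargoes alone cannot show that there is a general defect to restore. After prolonged starvation, RUSH can be delayed while other assays are normal, although it is unknown whether release or cargo sorting explains this.

First compare fed, 2-hour and 24-hour cells using RUSH, an FKBP aggregate released with 50 µM SLF, and trigger-free ERGIC-53 tagged at its own locus. Start with about 20 cells per condition and three independent experiments. Screen only at a starvation time when all three are slowed, and require hits to rescue the two added assays as well.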